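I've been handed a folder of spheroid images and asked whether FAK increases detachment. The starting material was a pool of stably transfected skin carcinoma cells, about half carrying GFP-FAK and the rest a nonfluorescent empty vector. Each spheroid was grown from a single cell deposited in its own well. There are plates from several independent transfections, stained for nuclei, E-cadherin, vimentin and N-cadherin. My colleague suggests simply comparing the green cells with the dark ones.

Before I use dark cells as a baseline, I need to know what they have been living with. When expressing and nonexpressing cells grow in one spheroid, they touch each other and share matrix and medium. The dark cells may then do most of the escaping, so a construct that promotes detachment can look protective. The evidence for that is mostly qualitative, but in a mixed spheroid I would want separate control cultures.

Here, though, every well began with one cell. An empty-vector founder gives a spheroid with no GFP-FAK cells in it, and nothing secreted in another well can reach it. The dark spheroids already are separate control-transfected cultures. My colleague's comparison is sound, and I'll go ahead with it.

First I'll assign each well to FAK or vector by its fluorescence. An occasional dim cell in a green spheroid stays in the FAK group, since it descends from the same founder. I'll also confirm that I'm comparing spheroids of similar size.

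Next I'll mark each cell as interior, edge or detached, and divide the detached count by the total for its well. Within each transfection, I'll average those fractions for each group and take green minus dark. A difference will still make sense if the vector spheroids shed nothing.

Then I'll compare junctional E-cadherin, edge against edge and interior against interior, after checking that the acquisition settings were the same. I'll treat vimentin and N-cadherin likewise, because retained E-cadherin wouldn't exclude a partial mesenchymal shift.

Last, I'll report the mean difference with a confidence interval across transfections. Clones vary, so I'll include every scorable well, and the spread between transfections will tell me whether we need more. If the difference is convincingly above zero, I'll conclude that the GFP-FAK construct increases detachment in this line.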